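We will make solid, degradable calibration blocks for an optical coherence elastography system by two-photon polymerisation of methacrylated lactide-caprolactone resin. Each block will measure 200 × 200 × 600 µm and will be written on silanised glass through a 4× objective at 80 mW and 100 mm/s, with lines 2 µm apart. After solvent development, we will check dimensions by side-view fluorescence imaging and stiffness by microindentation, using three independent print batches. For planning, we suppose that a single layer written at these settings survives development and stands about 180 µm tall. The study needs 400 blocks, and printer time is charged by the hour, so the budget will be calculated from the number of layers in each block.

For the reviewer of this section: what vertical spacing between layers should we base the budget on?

A layer standing 180 µm tall suggests that four layers, about 150 µm apart, would make a block. That might reproduce the outline, but survival in developer shows only that the resin has gelled, and an elastography standard needs uniform stiffness throughout.

A 4× objective gives an elongated focus, although I would expect its strongly exposed core to span only tens of micrometres. Above and below that core, the beam widens and each pass also exposes neighbouring lines. At 2 µm spacing, these weak doses accumulate and can gel resin well away from the focal plane. Much of the 180 µm could therefore be lightly crosslinked material. The silanised glass also anchors and supports that first layer, whereas later layers would have to join through their weakest regions. Wide spacing risks alternating stiff and soft bands, which would probably swell and degrade differently too.

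The proposed checks could miss this. Fluorescence from retained initiator or dye can outline weak gel as well as fully cured polymer, and indentation from above mainly samples material near the top. Three batches would reproduce the same banding. Gaps between adjacent lines concern me much less, since the focal width should be comparable to their spacing. Closer layers will add dose and may enlarge the block, but the dimensional check should catch that.

The saving from wide spacing is also small. Each layer contains about 100 lines of 200 µm, which take 0.2 seconds at 100 mm/s. Across 400 blocks, four layers each require about five minutes of scanning, and thirty layers each require forty minutes. Turnarounds and stage movements will add to both, but the difference is unlikely to justify a doubtful standard.

I recommend budgeting for 20 µm spacing within the resin, giving about 30 layers per block and 12,000 in total. I am fairly confident that 150 µm is too coarse for uniform stiffness, and less sure of the exact optimum. Before production, indent along the side of one trial block at steps finer than the layer spacing, and widen the spacing only if a further trial stays uniform.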